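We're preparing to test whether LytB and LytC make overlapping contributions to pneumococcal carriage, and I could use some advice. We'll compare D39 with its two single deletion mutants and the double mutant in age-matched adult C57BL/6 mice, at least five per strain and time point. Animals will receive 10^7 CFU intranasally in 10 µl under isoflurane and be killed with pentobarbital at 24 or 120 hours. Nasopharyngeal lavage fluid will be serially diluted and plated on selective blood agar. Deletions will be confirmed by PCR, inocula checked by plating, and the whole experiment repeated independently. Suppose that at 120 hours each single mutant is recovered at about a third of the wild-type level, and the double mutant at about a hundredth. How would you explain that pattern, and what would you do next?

The natural reading is that both proteins support carriage and that each partly covers for the loss of the other. If their effects were independent, two reductions to a third would leave the double mutant at about a ninth of wild type. A hundredth is roughly ten times lower than that, which suggests overlapping contributions. Both are cell wall hydrolases, so this is biologically reasonable.

D39 is virulent in mice, so I would consider whether 10^7 CFU under anaesthesia could cause systemic infection and distort the counts. That route depends heavily on inoculum reaching the lungs, which is typical of volumes around 30–50 µl. Your 10 µl should stay largely in the nose of an adult mouse, and you are sampling that site directly. To create this pattern, invasion would have to cause substantial, strain-dependent illness or loss of animals before 120 hours. That is unlikely with this protocol and would show in routine welfare monitoring, so it does not change my interpretation.

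Next, I would analyse log CFU with a model containing lytB status, lytC status and their interaction, with experiment as a block. The interaction term tests whether the double mutant really falls below the one-ninth expectation. Then use the 24-hour counts to place the defect. Similar early recovery followed by divergence points to poor persistence, whereas an early deficit points to establishment.

I would then restore each gene separately in the double mutant, expecting recovery to about the corresponding single-mutant level. To find the mechanism, compare growth, chain length (which also affects cells per CFU), epithelial adherence, biofilm formation and complement-dependent phagocytosis.

If the pattern holds in your repeat, conclude that LytB and LytC make partly overlapping contributions to nasopharyngeal carriage, with loss of both much more damaging than their separate effects predict.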